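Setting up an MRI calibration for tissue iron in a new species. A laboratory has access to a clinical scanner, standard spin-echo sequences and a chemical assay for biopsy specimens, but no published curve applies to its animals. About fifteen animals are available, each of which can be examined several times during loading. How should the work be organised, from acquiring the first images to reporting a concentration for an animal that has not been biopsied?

Build the calibration by pairing liver R2 (or that of the target tissue) with biopsy iron across the full loading range, then test it on animals left out of the fit. R2 is preferable to a signal ratio because it depends less on coil position and needs no reference tissue.

Begin with two or three pilot animals, including a heavily loaded one if possible. At 1.5 T, try single spin echoes with a fixed TR of 1,000 to 2,500 ms, 5 mm slices and echo times near 6, 9, 12, 18, 30 and 50 ms. Lock the gains between echoes, control breathing motion and allow for the noise floor when fitting. Then freeze the protocol, and include sealed manganese chloride tubes in every session to reveal drift.

Scan all fifteen at baseline and at about three later stages, staggering doses so that iron level is not tied to age and keeping two or three as controls. Wait a consistent interval after dosing, such as a week. Biopsy straight after imaging, from the region measured, avoiding large vessels and earlier biopsy tracks. Assay iron per gram dry weight alongside a certified reference material. In about five animals, take duplicate biopsies and repeat the scan after repositioning, to show which measurement limits precision. Assay as the study proceeds, so gaps in the range can still be filled.

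Fit iron against R2 with a mixed model, since repeated visits are not independent, using logarithms if scatter grows with concentration. Validate by leaving out one whole animal at a time and examining bias and prediction error. If the scanner's echoes are too long to fit R2 at high loading, a tissue to muscle ratio at the shortest echo is a fallback available from the same images. If you use it for liver with the body coil and fixed gain and scaling, also fit ln(iron) against liver signal alone. With little drift to cancel, dividing by muscle can add scatter, mainly at short TR and lower iron, so keep whichever predicts the omitted animals better.

For an unbiopsied animal, use the identical protocol, check the reference tubes and report the concentration with a 95% prediction interval that includes between-animal variation. Report anything outside the calibrated range as above or below that limit.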